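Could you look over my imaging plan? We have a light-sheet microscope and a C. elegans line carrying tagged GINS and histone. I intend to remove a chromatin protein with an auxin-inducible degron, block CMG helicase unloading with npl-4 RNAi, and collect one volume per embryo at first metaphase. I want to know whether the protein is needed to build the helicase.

Start recording at meiosis II and follow each embryo through metaphase. Blank mitotic chromosomes cannot establish failed assembly, since depleting SLD-2, which activates CMG after GINS arrives, can also produce them. Verify degradation, and include npl-4 RNAi alone and with SLD-2 or assembly factor DNSN-1 depleted.

If GINS appears and later vanishes, scoring the female pronucleus's still-condensed chromosomes in early S phase may separate the defects. Persistent GINS with late decondensation points to failed activation. Make that call only if CDC-45 is also bound and early EdU incorporation falls.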